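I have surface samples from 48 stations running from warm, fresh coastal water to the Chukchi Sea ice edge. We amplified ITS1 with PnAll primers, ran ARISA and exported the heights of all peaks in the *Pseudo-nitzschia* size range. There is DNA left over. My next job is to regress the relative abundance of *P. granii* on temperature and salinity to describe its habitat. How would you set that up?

Establish which peaks belong to *Pseudo-nitzschia* before calculating your response variable. PnAll also amplifies *Fragilariopsis oceanica*, whose 190 bp product passes your size filter. If it supplies a fraction f of the signal, every target proportion is multiplied by 1 − f. Since it favors cold, salty water, *P. granii* could appear to decline toward the ice while its share within the genus stays constant.

1. To make the assignments, measure your sizing offset against sequenced products, correct the export and keep 1 bp bins.
2. Accept 142 bp as *P. pungens*, 147 as *P. obtusa*, 150 and 151 as *P. seriata*, 168 as *P. delicatissima*, 178 as *P. arctica* and 180 as *P. granii*. The last two run 1 bp above their sequence predictions, and *P. australis* shares 150 bp.
3. Label 190 bp as *F. oceanica*. Give the remaining peaks no genus, since they could come from other polar diatoms.
4. Count confirmed species at each station, with *P. seriata* counted once. Add unassigned peaks only for an upper estimate.
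5. Calculate your response as *P. granii* height divided by summed confirmed target heights. Stations without targets have zero richness and undefined proportions, so leave them out of this regression.
6. Tabulate *F. oceanica* and unassigned signal separately as fractions of total signal.
7. Fit the model, then refit with unassigned peaks in the denominator. Use your spare DNA to sequence any that alter the conclusion, and to confirm common peaks now and periodically. Screen any regional diatom sequences for primer matches and product lengths.

Describe the result as a trend in amplified ITS1 copies. This denominator has not been validated against cell counts, so check it by microscopy before making claims about cells. For comparisons with earlier work, match its signal measure, cutoff and denominator.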